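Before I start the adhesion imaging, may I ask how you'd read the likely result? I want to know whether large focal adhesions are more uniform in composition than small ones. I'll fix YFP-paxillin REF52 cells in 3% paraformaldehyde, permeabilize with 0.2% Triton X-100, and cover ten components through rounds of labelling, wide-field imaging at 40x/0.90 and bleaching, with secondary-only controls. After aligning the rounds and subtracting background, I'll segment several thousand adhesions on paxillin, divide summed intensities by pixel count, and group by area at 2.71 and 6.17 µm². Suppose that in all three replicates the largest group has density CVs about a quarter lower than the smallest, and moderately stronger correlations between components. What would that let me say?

My first thought is that bigger adhesions average over more pixels, which by itself lowers scatter and strengthens correlations. Is that enough, though? A CV lower by a quarter means about 44% less variance, so measurement noise would have to supply at least that share of the variance in your small group.

With a typical camera at 40x, pixels are roughly 0.16 µm across. That puts about 100 pixels in 2.71 µm², and about 40 even in a 1 µm² adhesion. Allowing a generous 20% noise per pixel, the error in the mean is only 2–3%. Densities usually vary between adhesions by tens of percent. Against a CV of 30%, removing that noise entirely would leave about 29.8%, whereas your result would be nearer 22%. The correlations would barely shift either.

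So pixel averaging is much too small to explain it. With agreement across three replicates, you could say that large adhesions are more uniform in composition than small ones, with more tightly coordinated component densities.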